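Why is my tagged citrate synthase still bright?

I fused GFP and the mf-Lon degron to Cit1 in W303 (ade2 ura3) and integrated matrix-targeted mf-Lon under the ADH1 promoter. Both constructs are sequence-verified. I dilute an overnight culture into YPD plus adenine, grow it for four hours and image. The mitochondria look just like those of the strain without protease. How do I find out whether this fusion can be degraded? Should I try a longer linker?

Let the cells run out of adenine before you redesign anything. In ade2 yeast, this protease gives detectable degradation only as adenine becomes limiting and growth slows, even though its promoter is constitutive. Your protocol would make a working fusion look resistant.

1. Prepare synthetic medium from 0.67% yeast nitrogen base without amino acids and 2% glucose. Add adenine at 19 mg/L, leucine at 380 mg/L, every other standard amino acid at 76 mg/L, uracil at 76 mg/L and para-aminobenzoic acid at 7.6 mg/L. Resist topping up the adenine, because 50 mg/L blocks degradation.

2. Pick fresh colonies of your strain, a protease-free control and a degron-free control into 5 mL each, using 50 mL tubes. Keep another culture of your strain in high adenine as the uninduced control.

3. Shake at 180 rpm and 30°C for 16–18 hours, and skip the morning dilution. Even in this medium, a culture started at OD600 0.2 takes around 5.5 hours to begin degrading its target.

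4. Check for reddening, which indicates adenine depletion, and image GFP before harvesting. With a responsive target, expect most cells to lose most of their signal. Vacuolar fluorescence in the mCherry channel can come from the pigment.

5. Compare cultures collected at the same time, since mitochondrial GFP without a degron gets brighter during induction.

If you need a defined start, grow in the same recipe with 50 mg/L adenine to OD600 1.2–1.5 and keep a sample. Wash, then resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Sample hourly, expecting loss after 2–3 hours and a harvest near 4 hours.

For later functional work, put the protease in place of the PIM1 coding sequence and include a protease-only control. This is less efficient but gentler, as ADH1 expression alters nucleoids and mildly impairs respiratory growth.

The adenine requirement is known mainly from W303 reporter imaging, and its mechanism is unknown. Plain YPD is untested, so use the synthetic recipe.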